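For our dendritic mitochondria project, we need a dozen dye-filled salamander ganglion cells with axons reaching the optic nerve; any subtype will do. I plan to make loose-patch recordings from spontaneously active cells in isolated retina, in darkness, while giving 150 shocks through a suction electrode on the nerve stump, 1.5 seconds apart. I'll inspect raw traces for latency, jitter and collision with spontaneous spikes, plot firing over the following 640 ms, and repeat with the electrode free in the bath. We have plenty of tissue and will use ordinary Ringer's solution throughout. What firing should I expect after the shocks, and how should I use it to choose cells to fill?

If a cell's axon reaches the stump and is excited, I expect one antidromic spike per shock at nearly fixed latency, probably several to a few tens of milliseconds given slow, unmyelinated intraretinal conduction. A spontaneous spike travelling outward at the right moment should collide with it and abolish it.

But the shock also fires many other axons, and ordinary Ringer's leaves the circuitry working. Salamander ganglion cells are electrically coupled to neighbours and to amacrine cells, so the volley can spread excitation and recruit inhibition. Any efferent fibres could be stimulated too. I therefore shouldn't assume a flat return to baseline over 640 ms. Brief extra firing, suppression over tens to hundreds of milliseconds, or rebound are all plausible, though I can't predict the mix for a given cell.

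Could that mislead my selection? A cell with a severed axon could still be driven by its neighbours, and electrical coupling might even give it short latency and low jitter. However, its own spontaneous spike would not annihilate an impulse in a neighbour's axon. Collision separates these cases, provided the failures extend beyond the soma's refractory period. With 150 shocks, a firing rate of 1 Hz and a 20 ms window would give about three collision trials. Quieter cells may remain ambiguous, but I have enough tissue to pass them over.

The stimulus artefact could resemble a fixed-latency spike, but it would not collide, and the bath control checks for direct activation by stray current. Darkness removes light-evoked responses. Repeated shocks might alter excitability, but under four minutes at 0.67 Hz is a light spike load, unlikely to stress mitochondria. Favouring active cells biases subtype, which doesn't matter here.

I see little risk of selecting a disconnected cell, so I'll proceed as planned. I'll fill cells whose early, low-jitter spike fails on collision trials and disappears with the electrode free in the bath, whatever their later firing does.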